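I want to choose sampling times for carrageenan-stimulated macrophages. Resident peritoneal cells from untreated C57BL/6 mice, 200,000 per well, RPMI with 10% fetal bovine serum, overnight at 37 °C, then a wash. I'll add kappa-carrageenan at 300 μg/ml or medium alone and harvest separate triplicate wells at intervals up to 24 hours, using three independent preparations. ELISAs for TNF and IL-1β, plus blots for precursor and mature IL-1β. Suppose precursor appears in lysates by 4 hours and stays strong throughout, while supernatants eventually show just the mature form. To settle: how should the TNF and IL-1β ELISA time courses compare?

Let's follow each cytokine from the cell to the ELISA well. TNF is made as a membrane protein and promptly shed, so it needs no second signal. Some is then taken up or degraded, which can flatten or lower the late readings. IL-1β starts as a cytosolic precursor and must be cleaved and released. Carrageenan accumulating in lysosomes can plausibly supply that second signal, but more slowly. The strong lysate band tells us that much of the protein stays behind, so its appearance at 4 hours does not mean secretion has begun.

Could we simply be measuring leakage? Carrageenan can injure macrophages, and mature IL-1β release may itself involve some death. However, if nonspecific rupture dominated, we would expect plenty of precursor in the supernatant and a fading lysate band. We see neither, so wholesale leakage is unlikely to explain the curve. Measuring LDH alongside will show how much death accompanies release.

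At the last step, an ELISA can recognise precursor and mature protein differently, but with only mature protein detectable outside, that should hardly distort our supernatant readings.

We should therefore expect TNF first, with IL-1β lagging by several hours. Roughly, TNF should be detectable by 2 to 4 hours and level off around 6 to 12, perhaps declining later. IL-1β should stay low initially, then rise as the mature band appears, probably being highest at 12 to 24 hours. Harvesting at 0, 2, 4, 8, 12 and 24 hours, with matched medium controls, should resolve the lag.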